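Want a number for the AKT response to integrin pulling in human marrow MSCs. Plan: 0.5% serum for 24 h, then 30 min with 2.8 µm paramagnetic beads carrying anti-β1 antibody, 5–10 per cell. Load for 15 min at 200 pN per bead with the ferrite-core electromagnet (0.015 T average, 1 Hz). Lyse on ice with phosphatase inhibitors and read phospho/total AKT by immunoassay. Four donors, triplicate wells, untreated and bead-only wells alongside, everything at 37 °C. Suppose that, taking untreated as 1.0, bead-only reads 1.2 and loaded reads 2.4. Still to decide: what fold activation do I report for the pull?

Bead binding alone takes you from 1.0 to 1.2, so the bead-only wells are the baseline for loading. The question is whether switching on the magnet adds anything substantial besides the pull.

The field could in principle stimulate cells directly. However, 0.015 T at 1 Hz across a well of roughly 1 cm radius induces only about 0.5 mV/m, or tens of nanovolts across a cell, against a membrane potential of tens of millivolts. Even much sharper pulse edges leave a large gap, so this is an unlikely source of a doubling. Coil heating would probably need to reach several degrees to compete, and with the wells held at 37 °C there is little reason to expect that.

I am less sure of the stated force. A typical 2.8 µm bead in that field has a moment of roughly 10⁻¹³ A·m², so 200 pN needs a gradient of around 2,000 T/m. That is plausible only very close to a sharp pole tip, and the average force across a well is probably far lower. This affects the force you quote, but leaves the measured ratio intact, and integrins can respond to forces in the piconewton range.

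Report 2.0-fold AKT activation for the pull, from 2.4 divided by 1.2, measured as phospho/total AKT at 15 minutes relative to bead-only cells. Calculate that ratio within each donor. The 2.4-fold figure describes bead binding and loading together. Describe 200 pN as nominal unless you have calibrated it at the cells' position.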